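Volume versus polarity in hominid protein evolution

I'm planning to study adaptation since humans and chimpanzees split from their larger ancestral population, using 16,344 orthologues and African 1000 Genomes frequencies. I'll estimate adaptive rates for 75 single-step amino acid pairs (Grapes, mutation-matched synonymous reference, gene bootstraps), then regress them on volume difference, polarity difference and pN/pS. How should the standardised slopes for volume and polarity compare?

I start with what each difference does to a protein. Changing volume disrupts packing, while changing polarity disrupts burial and hydrogen bonding. Large changes of either kind are less likely to be beneficial, and the two properties are largely distinct, so each can carry its own signal. I see no strong physical reason for either to dominate across a whole proteome.

Could population shrinkage manufacture those trends? Present polymorphism reflects weaker purifying selection than operated in a larger past population, so Grapes would overpredict nonadaptive divergence and underestimate adaptation. With a gamma shape of roughly 0.2, a twofold size mismatch gives an error of roughly 15% in the nonadaptive rate. In absolute terms, that removes most from similar amino acid pairs, whose nonadaptive rates are highest. The artefact therefore makes dissimilar pairs look relatively more adaptive. It should flatten negative slopes, and I see little reason for it to favour volume over polarity enough to change their comparison.

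I also need to consider what including pN/pS does. It measures the constraint through which both properties partly act, so it should absorb some of their association with adaptation. Their coefficients then describe only what remains at equal constraint, and small values would not mean that chemistry is irrelevant. With 75 pairs, each standardised slope will have a standard error of roughly 0.1, so a modest gap would not establish a ranking.

I expect volume and polarity to have negative standardised slopes of similar size, with neither clearly dominant. Both should shrink, possibly to values indistinguishable from zero, once pN/pS enters with its expected positive slope. I would report the model with and without pN/pS, and calculate the difference between the two slopes within each gene bootstrap.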